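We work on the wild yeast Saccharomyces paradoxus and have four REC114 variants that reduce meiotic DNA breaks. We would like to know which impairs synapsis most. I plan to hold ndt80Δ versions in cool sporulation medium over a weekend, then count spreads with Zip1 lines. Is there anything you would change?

Accumulating nuclei by arrest is the usual first choice, but extra prophase time can restore synapsis in some low-break mutants while scarcely helping others, changing their order. That lesson comes from S. cerevisiae spo11 alleles, so its size in your system is uncertain.

Use NDT80 strains at one temperature, and harvest each at its prophase peak, located by a pilot time course. Match stages by Red1 staining. Among at least 100 Red1-positive nuclei, report the fraction with two or more Zip1 lines. A separate arrested set will show whether extra time rescues your variants.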